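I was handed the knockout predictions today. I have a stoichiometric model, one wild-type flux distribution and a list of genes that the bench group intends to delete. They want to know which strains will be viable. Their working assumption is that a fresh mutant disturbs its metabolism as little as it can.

These fluxes come from fitting measurements to reaction equations, so each number depends on how somebody wrote its equation. Tenfold larger coefficients mean a tenfold smaller flux. If I minimize summed flux changes, as linear or quadratic MOMA does, equivalent models could disagree about viability.

I need coefficient times flux, which stays constant. I'll split reversible reactions into nonnegative directions, then total that product over each internal metabolite's producing reactions to get its turnover. For each knockout, I'll minimize the summed absolute turnover changes from wild type, keeping steady state and bounds, and report biomass flux.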